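When does a smaller signal mean that there is less of something?

In surveys of food bacteria, primers for the gene gyrB also copy a related gene, parE, which supplies most reads from certain species. An analyst who rejects those reads makes these species seem rare. Counting both genes restores the missing contribution.

In genome assembly, a program that sorts out the two parental copies can clip off ends that don't align, probably where the copies differ in structure. Genes on those ends appear lost although the organism has them. Both apparent shortages come from a cleanup that falls unevenly on the things compared.

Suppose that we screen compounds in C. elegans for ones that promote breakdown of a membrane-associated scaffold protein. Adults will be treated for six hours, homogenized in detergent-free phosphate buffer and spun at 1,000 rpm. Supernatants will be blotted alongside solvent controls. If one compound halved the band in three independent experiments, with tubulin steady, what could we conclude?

Match the parts before answering.

- The read filter and the clipping correspond to the spin.
- The rejected reads and ends correspond to scaffold in the pellet.
- The falsely scarce species or gene corresponds to an apparently degraded protein.

The shared feature is selective discarding, though the mechanisms differ. A compound that drove the scaffold onto membranes or into aggregates could score as a hit without destroying any. We could conclude only that the supernatant contains less.

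In worms, even this slow spin can let redistribution mimic a twofold loss between genotypes, so each compound needs checking too. Boil about 100 treated or control adults in 60 µl of SDS lysis and sample buffer, and load a quarter uncleared. From matched homogenates, resuspend pellets to the supernatant volume and blot equal volumes. Calculate the pelleted share as pellet signal divided by pellet plus supernatant. A larger share with an undiminished total indicates redistribution. Advance the compound to degradation assays only if the total drops.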